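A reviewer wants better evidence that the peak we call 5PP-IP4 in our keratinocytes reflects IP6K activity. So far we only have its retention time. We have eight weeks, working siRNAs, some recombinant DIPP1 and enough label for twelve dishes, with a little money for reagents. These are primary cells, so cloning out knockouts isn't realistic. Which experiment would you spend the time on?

I'd spend it on IP6K knockdown, with an inhibitor as independent support. DIPP1 sensitivity supports a pyrophosphate but doesn't identify the kinase.

1. Confirm in unlabeled cells that combined IP6K1 and IP6K2 knockdown lasts through labeling, and check IP6K3 expression.
2. Label four dishes from each of three donors: control siRNA, IP6K siRNAs, vehicle and inhibitor. TNP at 10 µM for two hours is a reasonable start, though SC-919 is more potent if available.
3. Quantify the peak relative to the major IP5, using the fall in IP7 as your positive control. Integrate the preceding minor IP5 peak separately, since it can rise and mask the loss.
4. Digest part of a control extract with DIPP1 alongside a mock, looking for loss of the peak. Any resistant remnant may be an unidentified co-eluting species, which can persist even without IP6Ks.

Match confluence and calcium, since differentiation could confound the comparison. Run one donor first, and favor the inhibitor if knockdown barely lowers IP7.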